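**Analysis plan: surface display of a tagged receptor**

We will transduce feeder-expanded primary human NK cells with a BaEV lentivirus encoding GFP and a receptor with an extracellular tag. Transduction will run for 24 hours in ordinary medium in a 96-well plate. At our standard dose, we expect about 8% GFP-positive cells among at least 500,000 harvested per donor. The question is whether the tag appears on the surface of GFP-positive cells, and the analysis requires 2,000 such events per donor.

Transduction will follow the standard procedure. Efficiency becomes an obstacle when a limited vector supply cannot produce enough modified NK cells. In that circumstance, thickening the medium to 3 centipoise with methylcellulose raises BaEV transduction about five- to eightfold, far more than a fivefold increase in vector does. Here, 8% of 500,000 is 40,000 positive cells, or twenty times the requirement. The question concerns the location of a protein within that population, so a larger population would not change the answer.

Cells will be washed, returned to expansion and harvested on day nine. They will be stained for the tag without permeabilisation, so that the antibody reports surface protein. We will gate on live, single, CD56-positive, CD3-negative cells and then on GFP. Untransduced cells from the same donor, stained identically, will define background.

For each donor, we will report the tag-positive fraction and median tag fluorescence within the GFP gate. Staining clearly above background will be taken to show that the receptor reaches the surface.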